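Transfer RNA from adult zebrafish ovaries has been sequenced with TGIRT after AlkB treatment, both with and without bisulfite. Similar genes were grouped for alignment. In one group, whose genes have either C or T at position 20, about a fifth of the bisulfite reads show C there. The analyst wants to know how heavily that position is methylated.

Subtract the uridine contribution before correcting for dilution. C-encoding transcripts, with share f and conversion-resistant fraction m, supply f·m. The remainder supply (1−f)·e, because modified U20, probably acp3U, survives AlkB and is read as C at rate e. Adding these gives retention R, so:

m ≈ [R − (1−f)·e]/f

Measure f and e without bisulfite, identifying members by positions other than 20. If f were 0.6 and e were 0.5, uridine would explain the entire fifth, although R/f would claim 33% methylation. Unless R clearly exceeds (1−f)·e, make no m5C call.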